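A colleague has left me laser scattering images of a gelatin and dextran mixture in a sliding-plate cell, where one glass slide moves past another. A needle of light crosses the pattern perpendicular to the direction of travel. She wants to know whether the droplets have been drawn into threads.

These images form as light crosses the mixture, the optics and a changing patch of slide, so dirty glass could supply that needle. I will photograph the empty cell at several positions along its travel, using her optical settings, because one position could miss the offending spot. If needles appear, I will clean and remeasure, then exclude any persistently affected sectors from every angular profile. Threads become a reasonable reading only if the needle is missing from all blanks, returns after cleaning and reloading, and responds reproducibly to shear.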